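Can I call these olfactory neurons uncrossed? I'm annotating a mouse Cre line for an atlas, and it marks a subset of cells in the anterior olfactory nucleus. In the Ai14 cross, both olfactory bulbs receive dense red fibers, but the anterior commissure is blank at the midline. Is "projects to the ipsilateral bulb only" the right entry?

Best answer: Both bulbs are red, so you cannot tell which side supplied their fibers. The blank commissure doesn't settle it, because Ai14 can display a dense projection and completely miss a scattered one. Put a strongly expressing Cre-dependent GFP AAV into one nucleus, using generous injections in some mice. After three to four weeks, check that green cell bodies are tdTomato-positive and confined there. Then section through the opposite nucleus and bulb, plus the commissure. Green branches opposite count even without a visible crossing. Meanwhile, enter "contralateral projection not excluded."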